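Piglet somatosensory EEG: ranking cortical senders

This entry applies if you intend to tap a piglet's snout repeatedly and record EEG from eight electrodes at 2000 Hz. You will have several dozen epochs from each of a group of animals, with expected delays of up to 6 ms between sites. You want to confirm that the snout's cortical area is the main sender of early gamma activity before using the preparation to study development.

**What to watch for.** A General Linear Kalman Filter fitted across all epochs may show two senders nearly tied despite an excellent fit. With constants of 0.02, such fits obscure the real driver in whisker-evoked rat EEG at 1000–2000 Hz. This is not established in piglets, but suspect the analysis before the preparation.

**What to do.** Refit one epoch at a time at 2000 Hz, with twelve lags for 6 ms and both constants at 0.02. Calculate squared partial directed coherence per epoch, then average. Check latencies against physiology, because this route times peaks less precisely.

**If timing is essential.** Apply an antialiasing filter, reduce the rate to 500 Hz, and fit jointly with three lags and constants of 0.02–0.05. In rats, stopping at 1000 Hz or just removing lags is insufficient.

**How to verify it.** For both joint and separate fits, bootstrap the snout area's outflow lead over the next site across piglets. Require a 95% interval above zero. This reveals whether the driver is hidden, without revealing why. If both fail, review preprocessing, order and constants. If only the separate fits pass, adopt them.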